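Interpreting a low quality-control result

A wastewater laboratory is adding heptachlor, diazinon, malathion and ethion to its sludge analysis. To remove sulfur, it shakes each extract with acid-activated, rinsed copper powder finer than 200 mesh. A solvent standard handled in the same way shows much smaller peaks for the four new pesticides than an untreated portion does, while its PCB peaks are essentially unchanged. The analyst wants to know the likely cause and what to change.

The likely cause is degradation on copper, just as EPA Method 3660B warns. That warning misleads when it is extended to coarse, well-rinsed granules of 10–40 mesh, which generally leave most of these pesticides intact in refrigerated solvent. This laboratory, however, uses material finer than 200 mesh. It is the fine powder that the warning describes, so the conventional reading stands. The unchanged PCBs also argue against a spill or dilution error.

Stop using the powder for these analytes and follow the standard alternative, the tetrabutylammonium sulfite procedure in the same EPA method. Prepare affected samples again from untreated extract.

Validate the replacement with three spiked portions and a processed blank. Add an internal standard once cleanup is complete, divide each analyte response by its response, and express the treated value as a percentage of the untreated value. Examine the compounds individually, because sulfite recovers some semivolatiles poorly. Finally, test a spiked sludge extract, allowing for pesticide already present, and look at m/z 64 and 256 to verify that sulfur has been removed.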